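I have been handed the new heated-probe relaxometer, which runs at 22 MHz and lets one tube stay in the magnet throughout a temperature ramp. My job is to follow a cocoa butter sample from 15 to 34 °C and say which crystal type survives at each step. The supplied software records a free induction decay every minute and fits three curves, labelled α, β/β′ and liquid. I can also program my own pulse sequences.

Those three curves could name the wrong dominant polymorph during melting, because β/β′ signal that one sinc misses gets counted as α.

I'll append CPMG echoes to 100 µs of FID and solve for non-negative amplitudes. My α Gaussians, exp[−½(t/T)²], must stay within 11–13 µs. β/β′ gets both sincs (0.145–0.190 rad/µs, Gaussian damping fixed using tempered butter) and fast exponentials (17–45 µs). Further exponentials cover semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s). Normalised class sums give approximate fractions, which I'll check by diffraction, since these windows are unproven on this probe.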